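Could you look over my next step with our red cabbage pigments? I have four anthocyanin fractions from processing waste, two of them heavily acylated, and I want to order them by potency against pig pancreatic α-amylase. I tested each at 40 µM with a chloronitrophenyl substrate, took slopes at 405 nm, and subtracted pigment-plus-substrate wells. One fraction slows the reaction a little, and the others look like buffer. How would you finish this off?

I would confirm those three nulls without optics before ordering anything. Black carrot anthocyanins, even HPLC-purified ones, can boost the apparent product signal enough to disguise inhibition, and wells lacking enzyme do not compensate. Cabbage may behave differently, and reports from other labs are inconsistent, so test it directly.

1. Set an isothermal titration calorimeter to 37 °C. Load about 1 mM substrate (S0), with no inhibitor, 100 µM fraction, or 100 µM commercial reference inhibitor.
2. Make one enzyme injection, to roughly 5 nM, using enough for inhibited reactions to finish. Record baseline-corrected power P back to baseline.
3. Integrate for running heat Q and final heat Qtot. Plot the rate, S0 × P/Qtot, against remaining substrate, S0 × (1 − Q/Qtot).
4. Look for reduced early power and a later finish, with Qtot close to the control's.
5. Repeat at 40 µM, since inhibition at 100 µM could simply reflect the higher dose.

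If only the calorimeter detects inhibition at 40 µM, use its order. Some fractions may truly be inactive, and the acylated ones need not be strongest.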